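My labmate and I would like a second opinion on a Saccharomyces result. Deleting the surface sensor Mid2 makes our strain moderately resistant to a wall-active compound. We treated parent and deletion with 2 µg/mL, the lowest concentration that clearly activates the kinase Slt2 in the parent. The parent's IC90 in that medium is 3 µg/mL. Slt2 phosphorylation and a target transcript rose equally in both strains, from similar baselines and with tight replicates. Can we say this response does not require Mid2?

Yes, for these conditions. I would hesitate if you had used tens or hundreds of times the concentration that inhibits growth, because excess compound can bypass a sensor that is needed at lower levels. Your ratio is 2 divided by 3, or about 0.7 times the IC90, and you are already at the lowest dose that clearly activates the parent. Overdosing does not explain the mutant's response.

Finish the analysis in the ordinary way. Normalize phospho-Slt2 to total Slt2 and the transcript to your reference genes. Calculate induction over vehicle for each replicate, then give the difference between strains with its confidence interval, so readers can see how large a contribution you have excluded. Show the resting values too.

Write that Mid2 is not required for Slt2 activation at 2 µg/mL in your medium and at your sampling time. That wording leaves room for other sensors with overlapping functions. Present the resistance as a separate finding, since a deletion can change growth on a compound without changing the acute response.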